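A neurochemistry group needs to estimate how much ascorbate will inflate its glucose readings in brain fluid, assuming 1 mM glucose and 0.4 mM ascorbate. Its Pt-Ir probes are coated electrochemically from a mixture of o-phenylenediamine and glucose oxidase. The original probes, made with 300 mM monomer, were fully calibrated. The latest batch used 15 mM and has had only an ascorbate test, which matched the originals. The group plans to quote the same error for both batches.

The error follows from two separate currents. Glucose is detected through peroxide made by trapped enzyme, giving current density Jg = Jmax/(1 + KM/G) at glucose concentration G. Jmax reflects active enzyme, and KM is the apparent Michaelis constant. Ascorbate leaks through the film and oxidizes directly, giving Ja. For small errors in the linear range, the fractional overestimate is therefore

E = Ja/Jg = Ja(1 + KM/G)/Jmax.

The ascorbate test supplies only Ja. Films seal even in dilute monomer, but active enzyme loading can collapse despite the higher enzyme-to-monomer ratio. If Jg falls fiftyfold while Ja holds steady, the interference ratio rises fiftyfold. The old estimate cannot be carried over.

Calibrate several new probes toward saturation, fit Jmax and KM, and calculate E at G = 1 mM. Measure Ja directly at 0.4 mM, since leakage is nonlinear. Test fresh 300 mM controls alongside, because the monomer trend has not held in every laboratory. If the controls win, return to 300 mM and save materials by cutting enzyme to 1 mg/mL instead.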